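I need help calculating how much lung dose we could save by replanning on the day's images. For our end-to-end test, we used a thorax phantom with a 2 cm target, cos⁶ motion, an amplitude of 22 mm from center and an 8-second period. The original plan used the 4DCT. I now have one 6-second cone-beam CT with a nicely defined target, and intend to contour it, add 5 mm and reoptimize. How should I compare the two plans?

Validate the new contour first, because the apparent lung sparing will probably come from leaving most of the target's path untreated.

1. Work out what needs covering. With d = 2 cm and A = 2.2 cm, the target is V = πd³/6 = 4.2 cc and sweeps V + πd²A/2 = 18 cc. Check that your 4DCT maximum intensity projection (MIP) is close.

2. Compare that with what the fast scan can show. Positions away from exhale contribute too few projection angles to be contoured. For your target and trace, the envelope holds up to 10 mm amplitude, then gives way abruptly, settling near 1.2V from 15 mm. Expect about 5 cc, or roughly 30% of what you need. A 5 mm margin cannot replace several centimeters of missing path.

3. Don't count on different settings. Neither a shorter period nor another reconstruction algorithm should prevent this, and metal artifact reduction can make it happen earlier. Sinusoidal or hysteresis motion loses less, but would be a different test.

4. Take several more scans, since six seconds samples only part of your cycle and volumes may shift by a few cc. Contour each at −600 HU, then clear artifacts manually using the same lung window.

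5. Match to the 4DCT on the fixed phantom body. A complete contour should give Dice around 0.8, and a collapsed one around 0.3–0.5. Your well-defined target is no reassurance, since the exhale remnant tends to look dense.

6. Add a 60-second scan. It should approximate the MIP, though that is less certain above 20 mm amplitude.

7. Replan on the verified full envelope with identical margins. Compare lung dose only once both plans cover that envelope.

The evidence covers just one scanner model and target size in periodic motion. Measure directly for other sizes or amplitudes between 10 and 15 mm, and don't assume the cutoffs hold in patients or soft tissue.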